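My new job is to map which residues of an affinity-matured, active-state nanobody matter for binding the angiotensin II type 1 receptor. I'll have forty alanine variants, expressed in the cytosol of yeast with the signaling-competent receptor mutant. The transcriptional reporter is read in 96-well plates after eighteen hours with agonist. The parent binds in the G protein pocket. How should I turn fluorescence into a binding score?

Any score will use the output of a living cell as a proxy for binding, with the partners together for many hours. In that arrangement, binding can do two opposing things. It can interfere with the target's work, and it can stabilize the target so that more gets to where it works. I can't assign a sign from the structure.

My instinct would be to call the dimmest variants the best binders. But if the parent increases surface receptor enough, losing a key contact will make cells dimmer. I would label essential residues as ones whose removal improves binding.

That is a real prospect, because active-state nanobodies against this receptor can lift maximal output from twofold to beyond tenfold without lifting basal output. They appear to chaperone more than they compete, whereas some other pairs inhibit.

I'll first titrate agonist with the parent and an irrelevant nanobody in the variants' vector, comparing background-subtracted signals at zero and maximal agonist and checking that the reporter isn't saturated. Then I'll scale each variant between the irrelevant control, at zero, and the parent, at one, whichever is brighter. The score will mean retained effect rather than affinity. For variants near zero, I'll check expression and measure binding directly before calling the residue a contact.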